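Lung cells made from stem cells can look like disappointing imitations when grown exactly as primary lung cells are. That judgment is premature. The supporting fibroblasts that primary cells require cause the derived cells to lose identity markers, so the apparently fair comparison creates part of the difference.

Glial progenitors get a similarly poor hearing. In a medium also used to convert fibroblasts, few become dopamine neurons, but a different, simpler medium yields many more, possibly because glia need less coaxing. Treating candidates identically, in either case, favours whichever the treatment already suits.

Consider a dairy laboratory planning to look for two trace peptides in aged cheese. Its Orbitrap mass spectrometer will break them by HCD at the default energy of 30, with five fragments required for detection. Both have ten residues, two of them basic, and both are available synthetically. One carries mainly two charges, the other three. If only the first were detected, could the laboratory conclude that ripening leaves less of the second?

Again, two candidates face one condition, and a poor showing may reflect only a poor fit. The peptides stand in for the cell types, and collision energy for the culture recipe. The triply charged one could be just as plentiful and still go unseen.

The grounds for suspecting it come from peptides displayed to the immune system. When their charge exceeds their total of arginine, lysine and histidine, the best energy can be in the mid-teens, about half the default. Limited evidence puts it some ten units below that for the same peptide with one charge fewer. Even the fifth strongest fragment can peak that low, so demanding five doesn't justify more energy.

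Cheese peptides need their own check. The laboratory should infuse both standards, try energies from 4 to 42 in steps of 2, and maximize each one's fifth-ranked fragment. It should then calibrate each at that energy before comparing amounts.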